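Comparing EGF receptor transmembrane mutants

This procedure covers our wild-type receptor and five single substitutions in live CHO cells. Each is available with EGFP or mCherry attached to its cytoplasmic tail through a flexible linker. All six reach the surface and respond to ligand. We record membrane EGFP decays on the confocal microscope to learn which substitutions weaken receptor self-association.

A donor's unquenched lifetime can differ between point mutants by as much as FRET changes it, even when trafficking and signaling are normal. How commonly this happens is unknown.

1. Prepare twelve transfections per session, covering each receptor as donor alone and with its matching acceptor. Borrowing the wild-type baseline could hide or invent association.
2. Include a non-interacting membrane pair, because crowding also produces transfer.
3. Compare donor-only membrane lifetimes under identical settings. Verify the construct and spectrum of any outlier, since altered emission affects crosstalk, detection corrections and the Förster radius.
4. Compute E = 1 − τDA/τD from each receptor's own paired (τDA) and donor-only (τD) amplitude-weighted lifetimes. This separates quenching from baseline differences.
5. Titrate donor to acceptor from 1:1 to 1:40 at low surface density, measuring expression, because efficiency also depends on acceptor supply.
6. Check apparent losses by co-immunoprecipitation, since a receptor with reduced FRET may still dimerize.

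Share a reference only after showing that baselines agree to well within the effect sought.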